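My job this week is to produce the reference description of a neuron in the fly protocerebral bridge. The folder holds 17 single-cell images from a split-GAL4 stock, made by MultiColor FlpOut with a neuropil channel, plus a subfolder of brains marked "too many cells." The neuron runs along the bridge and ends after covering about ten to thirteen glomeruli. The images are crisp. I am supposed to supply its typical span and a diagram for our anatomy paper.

These pictures arise when two hemidrivers assemble a transcriptional activator inside a living neuron and a stochastic reporter makes that neuron visible. Every cell I can see has therefore been exposed to the driver. If that shortened its arbor, I would get crisp, repeatable images of an abnormal cell. Averaging them, ordering more or consulting the stock's full expression pattern would not expose the problem.

I will begin by dividing each arbor's span by the length of the bridge and checking the tips against glomerular borders in the neuropil channel. Tips scattered without regard to borders would increase my doubt. Tips that line up would not prove normal growth.

Then I will open the "too many cells" folder, because it may hold my controls. Wherever I can follow a known type, I will measure it and compare it with that type in other stocks. Several types falling short in this stock alone would implicate it.

The diagram depends most on seeing the neuron independently. I will look for a driver that preferably shares neither hemidriver and use our existing reporter and protocol, or search an electron microscopy volume from another genotype. My matching criteria will be the soma, the tract and arbors outside the disputed stretch.

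If the match also stops early, I will draw it that way, since many bridge neurons normally have restricted territories. If it spans the bridge, I will draw the full span. If I find nothing, the legend will say that the span is line-specific and may be an underestimate, and our modelers should run both versions.

I will report lines as well as cells and label an unconfirmed form putative. Shortness alone will not earn it a type name, although elaborate projections elsewhere might. The evidence for truncation is only qualitative, and nobody knows the typical loss, so I cannot simply add a correction.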